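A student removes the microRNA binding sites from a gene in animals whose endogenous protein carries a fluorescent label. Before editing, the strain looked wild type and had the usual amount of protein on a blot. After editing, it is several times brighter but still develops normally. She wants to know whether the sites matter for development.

Question 1: Has she shown that the sites are unnecessary?

No. The label may weaken the protein so that even an excess stays below the activity needed for defects. Appearance and blots cannot exclude this.

Question 2: What should she do next?

She should repeat the exact deletion in unlabeled animals and compare each mutant with its own parent.

Question 3: Which animals answer which question?

Labeled animals report expression, and unlabeled animals establish the phenotype. Similar derepression with stronger defects in unlabeled animals implicates the label.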